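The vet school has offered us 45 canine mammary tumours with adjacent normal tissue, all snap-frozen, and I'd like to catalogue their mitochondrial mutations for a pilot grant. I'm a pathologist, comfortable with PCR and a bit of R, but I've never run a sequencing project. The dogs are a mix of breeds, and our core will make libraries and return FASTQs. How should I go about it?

I'd amplify the mitochondrial genome by long-range PCR and sequence each tumour alongside its own normal. Pairing matters because inherited differences between dogs will far outnumber somatic mutations. Take four pairs through the whole process before committing the rest.

- Cut an H&E from each frozen block to record histotype and tumour content, ideally above 50%, and to confirm that the normal is clear. Note any myoepithelial or cartilaginous component.
- Extract DNA from 10 to 25 mg using proteinase K and a column, avoiding bead beating because it shears the template.
- Amplify the 16.7 kb genome as two overlapping products of about 9 kb, using a proofreading long-range polymerase, 10 to 50 ng of DNA and about 25 cycles. Choose dog primers in conserved sites outside the control region.
- Pool each sample's products equally and request unique dual indexes, paired 150 base reads and about 5,000x depth. Half a million read pairs per sample is ample.
- Trim with fastp, align with BWA-MEM to the dog mitochondrial reference, and call with Mutect2 in mitochondrial mode. Galaxy spares you most of the command line. Mask primer sites and the control region tandem repeat, which aligns poorly.
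- In R, keep variants above 5% in the tumour, supported on both strands and below about 0.5% in the normal's reads. Lower calls can include systematic errors even at high depth. The safe cutoff depends on your workflow, so add them only if their substitution types resemble those above 5%, which should be mostly G>A and T>C. List shared heteroplasmies separately, and annotate with Ensembl VEP, checking that it uses the vertebrate mitochondrial code.

Check that each pair shares its inherited variants. Expect anything from none to a few somatic mutations per tumour, so a dozen that match another dog suggests a swap or contamination. Confirm your key findings from a fresh PCR, remembering that Sanger only sees down to about 15 to 20%.

If the budget allows, ask for a shallow whole-genome quote too. It costs more, but avoids PCR optimisation and adds mtDNA copy number, which would strengthen the grant.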